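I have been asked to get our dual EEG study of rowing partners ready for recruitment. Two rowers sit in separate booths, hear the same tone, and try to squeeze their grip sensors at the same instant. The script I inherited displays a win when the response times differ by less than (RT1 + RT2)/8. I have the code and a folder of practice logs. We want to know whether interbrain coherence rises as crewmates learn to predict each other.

Above all, I need to narrow the winning margin for fast squeezes. Two people reacting flat out land close together anyway. With independent responses around 300 ms and a standard deviation of 40 ms, the current rule would reward roughly four trials in five without any prediction.

I will measure each RT in seconds from tone onset. Below 1.6 s, I will set A = (exp(RT) − 1)/2.5, and otherwise A = RT. The pieces nearly meet, so nobody should feel a cutoff. A win requires |RT1 − RT2| < (A1 + A2)/8. The gap must stay raw, since compressing it too would cancel the penalty. At 0.3 s, the margin drops from 75 to 35 ms, which still lets those racers win nearly half the time.

The rowers need time to deliberate, so I will allow 5 s of planning and a 6 s timeout, and penalize premature or missing squeezes. I will say, "Squeeze at the same moment as your partner. Before each round, consider how quickly you will respond. The task is harder if you respond fast." The formula and breakpoint stay with me.

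Support is limited and other labs report mixed results, so I must check that this works here. Some pilot pairs will race while others try to coordinate. If racing wins as often, I will tighten the fast margins, keeping the curve nearly continuous.

Waiting also buys a wide margin, so I will inspect RT distributions and raw gaps alongside wins. I will rescore pairings of rowers who never played together, whom real partners should beat, and subtract those artificial pairs' coherence to reduce shared task effects. Longer trials shift the task frequency, so I will choose the coherence band from the spectrum averaged over all conditions.

Finally, I will examine runs separately because performance may change with time. I cannot promise higher coherence, since the penalty has not been shown to produce it.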